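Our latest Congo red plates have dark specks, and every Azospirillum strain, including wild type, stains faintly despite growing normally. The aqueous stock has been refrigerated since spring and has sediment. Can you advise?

The old stock is the likeliest cause. Congo red can aggregate and settle during long cold storage, so the particles make dark specks while too little dissolved dye remains to stain the colonies. Normal growth with a faint wild type fits that well.

I'd replace it and repour:

- Dissolve fresh powder at 2.5 mg/mL in deionized water, warming gently if needed. Avoid saline or buffer, since salts encourage aggregation.
- Once it has fully dissolved, sterilize it through a 0.22 µm filter. The filtrate should stay deep red.
- Add it to agar cooled to about 55°C and mix thoroughly. Use 15 mL per liter for the usual 37.5 µg/mL in Rodríguez Cáceres medium, or match your established concentration.
- Keep small batches of stock dark at room temperature, and check for sediment before use.

To confirm, split one batch of base between the old and new stocks and spot wild type on both. Incubate at your usual temperature, typically 30°C, and compare at three to four days, since young colonies are often pale. Evenly red agar and scarlet colonies with the new stock settle it.

If fresh dye doesn't fix things, let the symptom guide you:

- Specks in uninoculated new plates suggest precipitation in the medium. Pour one without dye to check the base, then remake it with deionized water, adding the iron separately.
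- Smooth red agar with pale colonies points to growth conditions. Check the pH (about 7.0) and the carbon and nitrogen sources against your last good batch, then restart wild type from the freezer.

If you have no powder, warm the old stock to about 50°C and stir until the sediment dissolves, discarding it if it looks moldy. Simply filtering out the sediment would remove the specks but leave the stock weak. Don't score any strains from the current plates, since a real staining defect would be hidden.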